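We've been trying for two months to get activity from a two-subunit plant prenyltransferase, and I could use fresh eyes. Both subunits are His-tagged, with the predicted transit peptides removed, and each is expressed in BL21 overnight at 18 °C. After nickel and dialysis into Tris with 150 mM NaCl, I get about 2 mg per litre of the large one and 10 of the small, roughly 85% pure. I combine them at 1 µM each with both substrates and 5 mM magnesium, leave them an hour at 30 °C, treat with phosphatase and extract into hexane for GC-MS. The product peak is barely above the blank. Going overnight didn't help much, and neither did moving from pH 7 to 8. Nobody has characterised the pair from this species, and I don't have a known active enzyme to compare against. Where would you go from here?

I'd co-express the subunits, because these pairs often fold or assemble poorly when made separately. Use a Duet vector with only the small subunit tagged, so that recovering the large one on nickel demonstrates assembly. Check both truncations against characterised homologues first, since transit peptide predictions can remove too much. Assay fresh protein, desalted into buffer with 10% glycerol and 1 to 2 mM DTT.

While cloning, test the workup, which could be hiding a working enzyme. Take a few nanomoles of the expected diphosphate product through the whole procedure, alongside the corresponding alcohol. If only the alcohol is recovered, the phosphatase step is failing, so try more alkaline phosphatase at pH 9.5 for several hours. Losing both points to extraction or evaporation. If you expect geraniol, overlay with hexane and never dry it down.

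With your current preps, try IPP with DMAPP, GPP and FPP separately at about 50 µM each, assuming this is a short-chain synthase. Include the large subunit alone and look for C10 through C20 alcohols. Many large subunits make GGPP by themselves, so activity there would implicate the small subunit or assembly. E. coli IspA makes an easy positive control.

If the co-expressed pair is inactive in a validated assay, move or cleave the tag, then try transient expression in Nicotiana benthamiana.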